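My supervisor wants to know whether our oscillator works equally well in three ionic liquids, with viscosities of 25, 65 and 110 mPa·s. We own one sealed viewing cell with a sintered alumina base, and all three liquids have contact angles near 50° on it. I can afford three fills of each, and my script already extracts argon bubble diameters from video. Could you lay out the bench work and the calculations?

For every fill, finish the steady measurements before letting a single pulse into the cell. Oscillation appears to force liquid back into the pores, and you should allow for steady bubbles being a quarter to almost half smaller afterward. The change may take thirty minutes to fade or may need drying. Ordinary randomization would contaminate your controls and could erase about half the gap between modes.

1. Mount a clean, dry diffuser and do leak checks and focusing on steady argon. Shut the cell off whenever you tune the oscillator.
2. Wait until diameter levels out, then take all baseline videos across, for example, forty minutes. Fit diameter against time to estimate drift.
3. Start oscillation and restore the same mean flow at the cell outlet. After diameter levels out, film across another forty minutes.
4. Time permitting, resume steady argon and film every ten minutes for ninety minutes. This is a third condition, indexed by time since the switch. Never merge it with the baseline or derive drift from it.
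5. Empty, clean and dry both cell and diffuser between fills. When repeating a liquid, confirm that its original baseline is reproduced. Each fill counts as one replicate.

From each fill, obtain number-mean diameters S (baseline), O (oscillating) and P (afterward). Compare 1 − O/S among liquids, provided S − O stands well clear of projected drift. Report 1 − P/S as carryover for each liquid, since viscosity alone will not predict it.

Plot the three histograms together and look for an afterward distribution that blends the other two. Call the diffuser recovered only when its mean and distribution both fall within the baseline scatter.

These expectations rest on little evidence, and sealing may strengthen the effect. If you can spare a fill, run it steadily for the full duration as a time control.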